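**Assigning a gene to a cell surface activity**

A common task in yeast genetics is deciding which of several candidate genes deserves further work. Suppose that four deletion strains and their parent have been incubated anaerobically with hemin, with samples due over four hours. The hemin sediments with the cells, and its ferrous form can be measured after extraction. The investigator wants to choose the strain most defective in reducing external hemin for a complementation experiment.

A hurried assay could make a defective mutant look competent and send the investigator after the wrong gene. The 40% pyridine reagent used for total heme drives the ferrous signal upward when applied to yeast. Leakage of internal reductants is the likely, though unproven, explanation, and no established correction exists.

The cells must therefore meet only dilute pyridine. Under anaerobic conditions, with deoxygenated solutions and no ferricyanide, each pellet is suspended in 600 µL of 10% pyridine in 0.2 M NaOH for 1–2 minutes and immediately centrifuged. Only the cleared liquid is brought to 20% pyridine, by combining 500 µL with 125 µL PBS and 375 µL of 40% pyridine in 0.2 M NaOH.

A sealed 900 µL portion is scanned four times within 15 minutes to confirm stability. It is then rescanned with 10 µL of 0.5 M dithionite in 0.5 M NaOH. Corrected A557 before dithionite, divided by that afterward, gives the fraction reduced. Strains are ranked by the slope of this fraction against incubation time, and a reproducibly shallow slope identifies the candidate for complementation.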